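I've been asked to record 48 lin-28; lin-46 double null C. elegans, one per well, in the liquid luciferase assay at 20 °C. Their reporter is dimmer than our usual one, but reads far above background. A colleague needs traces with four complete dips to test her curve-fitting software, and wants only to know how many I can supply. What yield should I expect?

Dimness won't hide the dips, given that margin over background.

I do pause at sorting animals by light alone, since different injuries can give similar signals. In this strain, a steep rise replacing the fourth dip can mark failure to shed the pharyngeal cuticle, and is easily mistaken for vulval bursting. That may well happen in my wells.

But it misleads only someone who infers an injury, a death or a number of attempted molts. My colleague infers none of these. A trace lacking its fourth dip is useless to her whatever befell the worm.

I'll tell her to expect roughly half to qualify, then run the plate as usual and count the traces with four complete dips.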